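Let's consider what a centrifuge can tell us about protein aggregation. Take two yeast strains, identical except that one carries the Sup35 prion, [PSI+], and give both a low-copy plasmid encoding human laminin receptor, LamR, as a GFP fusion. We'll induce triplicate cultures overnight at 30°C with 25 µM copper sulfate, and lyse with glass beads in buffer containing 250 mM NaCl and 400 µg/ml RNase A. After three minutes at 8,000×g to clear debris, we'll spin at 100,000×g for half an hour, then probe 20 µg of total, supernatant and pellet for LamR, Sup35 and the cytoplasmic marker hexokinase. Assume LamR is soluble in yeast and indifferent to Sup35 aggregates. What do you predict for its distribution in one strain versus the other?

Let's start with what this spin relies on. It works for prions because the unaggregated protein is small enough to stay up, while its polymers are large enough to come down. So we need to ask whether LamR has another way into the pellet.

One candidate is the ribosome, because LamR is also the small-subunit protein RPSA, a relative of yeast Rps0. Half an hour at 100,000×g can bring down polysomes and some free ribosomes, so an incorporated fusion could pellet without aggregating. But our RNase A breaks up polysomes, the 250 mM salt discourages loose associations, and the tagged human protein must compete with native Rps0. Some ribosomal particles may survive and contribute a pellet band, but we would expect that background in both strains. It gives us little reason to predict a prion-dependent shift.

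Next, could GFP aggregate or stick to Sup35 and drag LamR down? To mislead us, it would have to move a substantial share of the fusion, specifically in [PSI+] cells. GFP alone is ordinarily soluble and diffuse in those cells, and Sup35-GFP joins aggregates through its prion domain. With a low-copy plasmid and moderate induction, the tag is an unlikely culprit.

We should also remember that loading 20 µg per lane overrepresents the pellet if it holds a minority of the total protein. That can make a small insoluble fraction look prominent, so we would correct for fraction yields before quoting percentages. Both pellets should contain broadly similar bulk material, so the comparison survives.

We therefore predict essentially the same LamR distribution in both strains, mostly in the supernatant, with any minor pellet signal similar in each. Hexokinase should remain in the supernatant in both. Sup35 is the protein that should move, from largely soluble in [psi−] to largely pelleted in [PSI+].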